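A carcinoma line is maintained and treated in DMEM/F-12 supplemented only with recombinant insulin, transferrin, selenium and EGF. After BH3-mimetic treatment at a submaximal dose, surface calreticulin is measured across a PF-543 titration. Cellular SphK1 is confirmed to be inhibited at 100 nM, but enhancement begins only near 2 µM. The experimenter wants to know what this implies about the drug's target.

The sphingosine-1-phosphate (S1P) available to cells has three sources:

Supply = SphK1 output + SphK2 output + S1P from the medium.

With ordinary serum, the last term may conceal loss of the first, which calls for testing in delipidated serum. This medium contains neither serum nor S1P, so that term is zero and the usual reading by dose applies.

At 100 nM, the first term is suppressed without enhancement, so SphK1 inhibition alone appears insufficient. The response begins where PF-543 engages SphK2, roughly 1.25–2.5 µM. Favor SphK2 involvement or an off-target effect, and distinguish them genetically.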